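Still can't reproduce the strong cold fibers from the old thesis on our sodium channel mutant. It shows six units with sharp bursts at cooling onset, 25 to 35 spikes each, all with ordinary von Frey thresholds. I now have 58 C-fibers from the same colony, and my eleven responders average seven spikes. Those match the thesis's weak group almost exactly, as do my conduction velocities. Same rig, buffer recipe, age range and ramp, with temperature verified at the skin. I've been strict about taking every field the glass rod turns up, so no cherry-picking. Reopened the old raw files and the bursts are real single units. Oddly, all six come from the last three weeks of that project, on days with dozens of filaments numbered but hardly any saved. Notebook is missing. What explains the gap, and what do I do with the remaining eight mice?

The likeliest explanation is that your predecessor switched to hunting for cold fibers in those last three weeks. Dozens of filaments numbered but hardly any saved looks like rapid screening, probably with ice or cold solution, keeping only the striking units. Their ordinary von Frey thresholds mean your rod can excite such fibers, but an unselected sample can easily contain none. Zero in 58 is compatible with a prevalence of up to about 5%, and six among several hundred screened would fit comfortably. Your matching weak group and conduction velocities say your technique is fine, but cannot show that you sampled every class.

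Less likely, something changed in those weeks, such as a particular litter, skin region or drug left in the lines. Before using another mouse, check the animal records, file timestamps and baseline temperatures. Filaments abandoned within minutes, a warmer bath, or cold tested before mechanical stimuli would support screening. Email the author or supervisor too, as one sentence could settle it.

Then start a deliberate hunt with three mice. Hold the bath at 33 to 35°C, since a cooler baseline may obscure fibers that start firing near 32°C, and increase the flow for quick rewarming. Split filaments until each has C-fiber activity and one to five mechanical fields, and set the gain to catch small spikes. Pass a 1 cm³ ice cube slowly just above the corium without touching it, listening for brisk firing that stops soon after withdrawal. A brief flush with buffer at about 10°C is a fallback. Move on if there is no onset burst, allowing a few minutes of rewarming because repeated cooling blunts responses. When you hear one, locate the field with a small cold probe, ring it, confirm a single unit and let it rewarm, then run your standard ramp, von Frey and conduction velocity tests. Define a strong response beforehand, say at least 20 spikes with an onset burst, and log every filament, including negatives, with an estimate of its unit count.

If strong fibers appear, use the other five mice to characterize them, adding identically screened wild types, recorded blind, before attributing them to the mutation. Test some rod-found units from the same warm baseline to separate search method from holding temperature. If none appear after 100 to 150 filaments, which may take more than three mice, spend the remainder on your main question and report that the weak group replicated while the strong one did not. Either way, report the screen as positive filaments over filaments tested, and keep the screened units separate from your 58, which remain your estimate of prevalence among mechanosensitive C-fibers.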